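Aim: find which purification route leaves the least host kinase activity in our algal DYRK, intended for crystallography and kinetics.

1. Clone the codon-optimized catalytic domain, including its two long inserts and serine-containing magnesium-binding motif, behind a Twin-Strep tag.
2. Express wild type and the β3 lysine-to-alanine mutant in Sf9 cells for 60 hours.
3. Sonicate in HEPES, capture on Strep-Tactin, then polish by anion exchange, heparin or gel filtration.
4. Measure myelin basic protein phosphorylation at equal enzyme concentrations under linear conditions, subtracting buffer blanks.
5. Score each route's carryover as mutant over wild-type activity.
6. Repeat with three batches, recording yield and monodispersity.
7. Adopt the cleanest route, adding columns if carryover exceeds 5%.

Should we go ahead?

The score treats every phosphate transferred by the mutant preparation as host activity, so we need to see what else could contribute. Sonication releases host kinases, and myelin basic protein accepts phosphate from many of them, which suits our purpose. Strep-Tactin can retain biotinylated proteins, but that capture is common to all routes. Leached heparin or elution salt could alter phosphorylation of this very basic substrate, though washed columns and dilution into the assay should make those effects small.

The lysine substitution deserves more thought. The β3 lysine positions ATP, and removing it usually cripples a kinase without necessarily abolishing turnover. Here we have two long inserts and a serine-containing magnesium-binding motif, so ATP may be held somewhat differently, and we cannot assume the usual loss. If the mutant retained, purely for illustration, a tenth of normal activity, perfectly pure protein would fail our 5% limit. That floor could obscure differences between routes and have us adding columns to remove the enzyme's own activity. Buffer blanks and repeated batches would not reveal the cause.

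The mutation can also change what gets purified. DYRKs normally mature by autophosphorylating an activation-loop tyrosine, so an impaired version may fold differently and bring along more chaperones and associated kinases. Monodispersity would flag gross aggregation, but would not show that mutant and wild type carry the same trace contaminants.

I would proceed with two changes. First, we should add an aspartate-to-asparagine substitution at the catalytic base and use that double mutant for scoring. Second, we should compare host kinases in the final wild-type and mutant preparations by mass spectrometry before choosing a route or adding columns. I cannot say that the lysine mutant will retain activity, but I am fairly sure that assuming it is a clean blank risks sacrificing yield to chase contamination that is absent.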